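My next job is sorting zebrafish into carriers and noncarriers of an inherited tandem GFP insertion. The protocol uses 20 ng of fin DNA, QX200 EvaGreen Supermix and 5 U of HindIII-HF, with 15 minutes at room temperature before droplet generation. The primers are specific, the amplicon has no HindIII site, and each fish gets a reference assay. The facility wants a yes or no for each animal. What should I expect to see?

This protocol leaves a cutting reaction to finish unobserved in a mixture designed for amplification. If such a step stalls, joined targets stay together and are counted as one. That is likely here, because HindIII-HF, for reasons unknown, barely cuts in this mix without warming to 37 °C. Anyone reporting copies per genome would need to verify digestion on a gel.

But the error only matters if the answer depends on how many copies an array holds, and I'm reporting presence. An intact array still makes its droplet positive. Twenty nanograms contains thousands of genomes, so even with no cutting at all, a carrier supplies thousands of target molecules. A noncarrier supplies none, however well the enzyme works.

I expect plenty of GFP-positive droplets from carriers and only background from their siblings. I'll run the protocol as written and record yes or no.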